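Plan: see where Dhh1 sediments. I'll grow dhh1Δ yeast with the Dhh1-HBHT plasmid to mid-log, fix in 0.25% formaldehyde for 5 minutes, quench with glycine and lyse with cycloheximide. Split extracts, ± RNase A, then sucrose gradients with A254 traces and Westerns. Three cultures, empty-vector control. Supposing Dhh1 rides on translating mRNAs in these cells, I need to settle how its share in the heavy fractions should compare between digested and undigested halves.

Let's start with what holds Dhh1 in the heavy fractions. We have an mRNA carrying several ribosomes, each about 80S, and RNase A cuts the exposed RNA between them. Dhh1, roughly 60 kDa plus its tag, should then travel with a small fragment or a single ribosome.

Could fixation weld the polysomes together? We have about 80 mM formaldehyde, which is plenty of reagent, but only five minutes of reaction before quenching. Its bridges span a few ångströms, whereas ribosomes spaced roughly 100 to 200 nucleotides apart have tens of nanometres of mRNA between them. Packed neighbours may become linked, but keeping Dhh1 heavy would require several successive links to hold in most of its complexes. At this mild dose, we expect a resistant minority. Likewise, most linker RNA should remain cleavable, and one cut per linker is enough. The A254 trace will show whether digestion succeeded.

We might also wonder whether the tag impairs Dhh1. To spoil this comparison, it would have to abolish mRNA association or create RNase-resistant aggregates. We are already supposing association in these cells, and nothing suggests aggregation. Rescue of dhh1Δ growth would help extend the result to native Dhh1.

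So we expect a clearly smaller heavy-fraction share in the digested half, measured against Dhh1 summed across each gradient. Polysomes should collapse into the 80S peak, with Dhh1 moving to the top and monosome fractions. That fits riding on translating mRNAs, although RNase sensitivity alone establishes only RNA-dependent sedimentation.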